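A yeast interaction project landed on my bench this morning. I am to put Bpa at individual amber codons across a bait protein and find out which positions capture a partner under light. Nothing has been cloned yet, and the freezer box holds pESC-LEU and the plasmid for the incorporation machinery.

Tempting as it is to start cloning, that vector needs attention first. A leucine tRNA gene begins 463 nucleotides before its LEU2 start codon and reportedly makes Bpa incorporation much poorer, so I could miss real partners. I will confirm that HpaI and SfoI cut only there, remove the intervening fragment, and religate. Once the junction and leucine selection check out, every mutant can descend from that backbone. The evidence is thin, so I will compare one construct with and without the deletion. Our other LEU2 vectors need their sequences inspected too.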